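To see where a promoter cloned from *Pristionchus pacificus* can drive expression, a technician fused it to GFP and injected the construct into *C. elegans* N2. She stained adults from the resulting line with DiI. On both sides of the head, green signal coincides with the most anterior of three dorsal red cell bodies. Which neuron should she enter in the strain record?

A familiar dye pattern can mislead when it comes from another species, where a different set of neurons may fill. Here only the promoter is foreign, and the stained animal is *C. elegans*.

The promoter determines where GFP appears, while the host's neurons determine where DiI goes. The red row is therefore the standard ASK, ADL, ASI from anterior to posterior, and overlap with its first member means ASK. She can record ASK without remapping the cells. That entry describes the construct's activity in this host.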